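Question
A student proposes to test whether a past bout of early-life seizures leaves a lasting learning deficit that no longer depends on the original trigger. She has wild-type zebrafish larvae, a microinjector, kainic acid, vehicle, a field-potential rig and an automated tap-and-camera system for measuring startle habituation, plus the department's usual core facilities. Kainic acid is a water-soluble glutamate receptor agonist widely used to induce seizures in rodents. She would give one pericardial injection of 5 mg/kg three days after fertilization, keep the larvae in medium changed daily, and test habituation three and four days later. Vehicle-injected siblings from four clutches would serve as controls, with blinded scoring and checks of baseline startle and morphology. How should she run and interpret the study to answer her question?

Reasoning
What she will record is the decline in startle responses over repeated taps. For a weaker decline to mean a legacy of past seizures, the larvae must have seized, stopped seizing, lost the drug and remained able to sense and answer a tap.

Injection injury and family background are covered by the vehicle siblings from four clutches. Deafness, weakness or edema could distort habituation, but her baseline startle and morphology checks should expose serious cases. That leaves the assumption that one injection produces one brief episode.

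Three days of fresh medium sounds like ample washout, especially by analogy with rodents. But changing the medium removes only drug that has already left the animal. Kainate is charged at physiological pH, so being water-soluble does not help it cross skin, and injection puts it inside that barrier. From general knowledge, larvae this young have only a simple kidney, undeveloped gills and an immature blood-brain barrier, and I would expect little metabolism of kainate. I do not know its clearance rate here, but retention through testing is a real risk. Lingering agonist could alter habituation while sparing the first startle, giving exactly the result she hopes for.

Could the field-potential rig settle this? It would reveal continuing seizures, but a quiet trace would not exclude enough kainate to disturb synaptic plasticity. She needs to measure the drug itself.

She should therefore begin with a pilot at the planned dose, asking the mass spectrometry core to quantify kainate in rinsed, pooled larvae just after injection, a day later and on both test days, using spiked homogenate to establish sensitivity. In siblings, she should record field potentials to confirm that seizures occur and then subside.

If kainate has cleared and the bout has ended, she can run the study as designed and read a deficit as outlasting its trigger. If kainate remains, the design cannot answer her question, and she should switch to a brief bath exposure to a removable convulsant such as pentylenetetrazole, verified the same way.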